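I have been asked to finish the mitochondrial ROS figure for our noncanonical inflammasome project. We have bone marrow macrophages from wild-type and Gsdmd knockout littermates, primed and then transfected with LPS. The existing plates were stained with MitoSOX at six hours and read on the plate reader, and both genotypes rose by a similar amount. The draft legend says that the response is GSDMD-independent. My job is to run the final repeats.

I can't support that legend yet. A well reports roughly cell number times signal per cell, and my wild-type cells burst while the knockouts persist. Losing half would cancel a twofold difference.

I'll repeat both genotypes, resting and transfected, with and without 5 mM glycine. Glycine holds off rupture but leaves GSDMD pores working, so the activity I care about continues. It goes in an hour before transfection and stays in every solution through the read.

Before staining, I'll measure supernatant LDH as 100 × (sample − unstimulated)/(fully lysed − unstimulated). Protected wild-type release must fall to about the knockout level. Evidence for this approach is thin and comes from infection, so I can't assume protection after transfection. If release stays unequal, I'll use less LPS or stop sooner.

Then I'll divide blank-subtracted MitoSOX readings by their matching resting controls and test the genotype-by-glycine interaction by two-way ANOVA across independent experiments. If wild type pulls ahead with glycine, lysis was probably hiding a GSDMD contribution. A tie with matched LDH would argue against a large one at six hours.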